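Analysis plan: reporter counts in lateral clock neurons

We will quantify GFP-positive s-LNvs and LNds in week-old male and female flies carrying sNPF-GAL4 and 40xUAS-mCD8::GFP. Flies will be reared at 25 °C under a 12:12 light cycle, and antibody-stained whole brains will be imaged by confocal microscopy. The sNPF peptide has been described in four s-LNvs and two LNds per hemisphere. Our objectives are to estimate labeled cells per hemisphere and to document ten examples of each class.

Our planning values will be approximately zero positives per hemisphere for females and below 0.5 per class for males. Sizing from peptide distribution would overstate yield about tenfold or more, because this driver usually remains below detection in clock neurons despite strong reporter staining. These values have limited support from a single line, so each sex will be piloted.

Brains will be fixed around ZT20. Cells will be identified from Timeless and PDF before GFP is scored. Mushroom body labeling will establish technical success, and successful preparations without positive clock cells will be retained as zeros.

For each sex and class, sample size will be 10/(2rf) brains, where r is the pilot's positives per hemisphere and f is its countable fraction of hemispheres. Where r is near zero, we will instead score 30 complete brains. If none is positive, we will report the 95% upper limit on the fraction labeled, 1 − 0.05^(1/30), or about 10%.

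Tables will give animals, hemispheres, identified cells and positive cells. Negative results will be interpreted only as undetectable reporter.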